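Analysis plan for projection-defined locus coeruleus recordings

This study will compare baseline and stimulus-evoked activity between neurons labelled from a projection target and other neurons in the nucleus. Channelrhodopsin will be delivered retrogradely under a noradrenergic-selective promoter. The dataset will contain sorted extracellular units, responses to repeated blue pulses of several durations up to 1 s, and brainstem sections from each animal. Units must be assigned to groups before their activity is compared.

Group assignment will depend on firing rate during 1 s pulses. Units will be classed as tagged if counts rise consistently relative to the preceding second (paired permutation test, p < 0.01) and light-evoked waveforms match spontaneous ones. Unaffected or inhibited units will be untagged where neighbouring responses demonstrate illumination. The ambiguous class will cover only poor isolation, inconsistent responses and questionable light delivery.

Units responding solely to long pulses will be full members of the tagged group. Latency and jitter will be reported descriptively, because both depend chiefly on photocurrent size. A short-pulse locking criterion would be expected to exclude about a third to a half of excited units, biasing the sample towards high expression. The indirect excitation it guards against is improbable, as noradrenergic activation appears to inhibit untransduced neighbours.

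This rule will apply only where histology shows expression confined to dopamine β-hydroxylase-positive cells. Otherwise, strict timing will be required. Because the evidence is modest and mixed across laboratories, we will check identities by collision testing in a subset, and assess light artefacts in opsin-free animals. Anyone reusing this plan should do likewise.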